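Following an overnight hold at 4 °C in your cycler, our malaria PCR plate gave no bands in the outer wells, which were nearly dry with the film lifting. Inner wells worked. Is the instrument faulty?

Probably not. Dry outer wells under lifting film point to evaporation during cycling, when a weak seal gives way at the edges first. The 4 °C hold wouldn't dry them out by itself.

The likeliest cause is the film or its application. Use PCR-rated film on a dry plate, and press it down with an applicator, especially around the perimeter. Next is poor lid pressure, so check that the plate suits the block, tighten the lid as the manual describes if it's adjustable, and add a compression pad if your model calls for one. Also confirm that the heated lid is on, at about 105 °C.

To test it, put 25 µL of water in each well of a fresh plate, seal it carefully, run your program without the hold, then spin and compare volumes. If the edges still lose liquid, repeat with strip caps. If caps cure it, change film or use a heat sealer. If capped wells also dry out, or the lid is loose or not heating, send us the serial number and run log so we can arrange a check.

Treat the outer wells as invalid and repeat those samples, along with any inner wells that lost volume. Clean the block and lid as directed, since product may have escaped. For overnight runs, holding at 10 to 12 °C keeps products safe with less condensation.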